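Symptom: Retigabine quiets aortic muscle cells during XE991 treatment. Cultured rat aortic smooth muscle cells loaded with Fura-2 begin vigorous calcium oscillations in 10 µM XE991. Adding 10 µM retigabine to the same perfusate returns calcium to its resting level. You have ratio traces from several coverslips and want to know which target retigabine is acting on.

Check the depth of block before blaming another target. This XE991 dose largely silences Kv7.4 but spares about half the current through Kv7.5-containing channels, which retigabine can then push above baseline. Even partial block can trigger oscillations.

Identify your subunits by quantitative PCR. Then voltage-clamp in vehicle (Iv), XE991 (Ix) and both drugs (Ir). If (Ir − Ix)/(Iv − Ix) approaches or exceeds one, Kv7 itself can explain the quieting. Look elsewhere if quieting survives verified, near-complete block. Laboratories report mixed results, so confirm this in your cultures.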